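Element-sensitive X-ray scattering is used to work out how many metal ions a peptide binds. With excess metal salt around, the answer can be much too high, probably because the peptide aggregates also harbor unbound salt that gets counted.

My other reading was on gels that measure DNA released from a protein. A compound that merely prevents precipitation also adds free DNA, exaggerating the release. In both, a second contributor is entered under the first one's name.

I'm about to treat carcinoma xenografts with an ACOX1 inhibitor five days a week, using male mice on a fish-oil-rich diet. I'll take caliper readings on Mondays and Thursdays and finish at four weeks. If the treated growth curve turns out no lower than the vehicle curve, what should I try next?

My readout also accepts contributions from anything present, so a real loss could be filled in unseen. Living cancer corresponds to bound metal or truly released DNA, and the rest of the lump to the surplus. I'd overestimate what survived, and might raise a dose that already works.

On this diet, ACOX1 inhibition can clear cancer cells without shrinking tumors, apparently because fluid, necrosis and maybe stroma occupy their space. The evidence is thin, but my next move should be to examine the same tumors. I'll specify that now, ranking size and weight second. I'll record drained weights, scan whole sections blind at three levels, and compare arms on drained weight times the non-necrotic, pan-keratin-positive fraction of tissue.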